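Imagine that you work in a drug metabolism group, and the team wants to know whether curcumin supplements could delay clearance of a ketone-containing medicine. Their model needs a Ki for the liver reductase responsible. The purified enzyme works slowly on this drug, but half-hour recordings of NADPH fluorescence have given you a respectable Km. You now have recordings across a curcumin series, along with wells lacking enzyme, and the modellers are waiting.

Each of those traces arises from two things, enzymatic NADPH consumption and background signal loss, both seen through a yellow compound that dims the fluorescence. When you measured Km, there was no curcumin. Now you have limited the substrate and inhibited the enzyme, so the blank may fall faster than the reaction. Subtract it, and you get a negative rate. Would calibrating at every curcumin concentration help? It would change the size of that number and leave its sign alone.

So measure what the enzyme makes. Stop all reactions with cold acetonitrile after the same interval, within the linear phase. Add an internal standard and quantify the reduced drug by chromatography and mass spectrometry against authentic product. Confirm that blanks contain none, divide product by time, and fit the IC50.

For competitive inhibition without appreciable inhibitor depletion, Ki = IC50/(1 + [S]/Km). State which readout gave your Km. Evidence across enzymes is thin, so check yours by taking both readouts from the same wells.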